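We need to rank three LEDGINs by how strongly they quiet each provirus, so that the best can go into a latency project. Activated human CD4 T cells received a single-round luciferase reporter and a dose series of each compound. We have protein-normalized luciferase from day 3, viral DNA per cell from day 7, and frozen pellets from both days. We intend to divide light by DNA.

The denominator must count the proviruses that made the light. Let I(d,t) be integrated copies per cell at dose d on day t. A late count is the early count multiplied by retention:

I(d,7) = I(d,3) × R(d).

Dividing by vehicle gives:

I(d,7)/I(0,7) = [I(d,3)/I(0,3)] × [R(d)/R(0)].

In dividing primary T cells, reporter-expressing cells appear to be outgrown, while silent proviruses persist. Silencing can therefore push R(d) above R(0). Your denominator would be inflated by R(d)/R(0), exaggerating silencing, hiding inhibition of integration and possibly reordering the compounds.

Instead, run nested Alu-LTR qPCR on the day 3 pellets, normalized to a single-copy gene. This excludes the unintegrated DNA still present then. With L as protein-normalized luciferase, rank the compounds by relative expression per provirus, lowest first:

E(d) = [L(d,3)/L(0,3)] / [I(d,3)/I(0,3)].

Outgrowth is inferred from few donors, so check yours by assaying the day 7 pellets identically and calculating R(d). If it rises with dose, late counts describe persisting proviruses, and even day 7 light per copy describes only those survivors.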